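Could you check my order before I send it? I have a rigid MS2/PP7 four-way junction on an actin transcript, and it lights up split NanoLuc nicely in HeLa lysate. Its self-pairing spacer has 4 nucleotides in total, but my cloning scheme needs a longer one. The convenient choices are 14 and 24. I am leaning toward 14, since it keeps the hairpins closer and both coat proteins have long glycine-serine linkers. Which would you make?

Make the 24. Your spacer supplies both strands of a helix, so rotation is roughly half the added nucleotides times 33 degrees. The 14 adds five pairs, or 165 degrees, although ten nucleotides sounds like a whole turn. That points the reporter halves apart and can leave only background, even with your long linkers. The 24 adds ten pairs, or 330 degrees, so expect reduced but real signal from the extra distance. This conversion is inferred from one scaffold family, so fold both tags and test neighboring lengths to locate the rebound.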